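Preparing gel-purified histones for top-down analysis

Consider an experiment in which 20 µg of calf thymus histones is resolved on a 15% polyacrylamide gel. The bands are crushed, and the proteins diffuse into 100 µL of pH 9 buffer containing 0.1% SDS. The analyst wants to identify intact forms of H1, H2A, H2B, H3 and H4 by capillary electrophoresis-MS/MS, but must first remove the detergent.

The customary cleanup is acetone precipitation, which here can erase the H1 signal and generate +98 Da satellites resembling proteoforms. These probably arise when base converts acetone into reactive condensation products. Chilling or hurrying does not reliably suppress them.

Trichloroacetic acid (TCA) retains H1 and acidifies the protein before it meets acetone. Drip 33 µL of 100% (w/v) TCA into the eluate and invert. After 30 minutes on ice, centrifuge at 10,000 × g for 10 minutes and discard the supernatant. Rinse twice with 500 µL of ice-cold acetone, centrifuging at 16,000 × g for 5 minutes. All spins are at 4 °C. Air-dry for 20 minutes, dissolve in 100 µL of LC-MS water, and vacuum-dry. The acetone-free residue is then taken up in 50 mM ammonium acetate, pH 9.

Since this application has had little testing, compare processed and untreated standards for H1 retention and new satellites. TCA recovers H1 more readily than H4, so ratios between families require recovery correction.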